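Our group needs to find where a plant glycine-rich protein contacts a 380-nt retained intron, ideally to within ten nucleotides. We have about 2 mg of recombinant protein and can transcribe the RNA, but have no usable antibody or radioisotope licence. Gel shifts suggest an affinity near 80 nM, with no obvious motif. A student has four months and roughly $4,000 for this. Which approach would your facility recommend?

I would use RNase footprinting, read by fluorescent primer extension and capillary electrophoresis. It needs no antibody, isotope or protein engineering, and can usually place a discrete site within ten nucleotides.

- Spend the first month on gel shifts with five overlapping fragments of about 120 nt, including tRNA competitor. If all bind similarly, expect multiple sites, which is plausible for a glycine-rich protein.
- Over the next six weeks, footprint 50 nM intron with 0, 80, 250 and 800 nM protein, in triplicate. Use RNases I and T1 separately, leaving about 80% of the RNA uncut. Read with two FAM-labelled primers, including undigested controls and sequencing ladders, and analyse in QuShape. Adding a 3′ primer landing site lets you read the whole intron.
- Use the remaining time to mutate or delete protected patches and remeasure affinity, because protection can also reflect refolding.

Allow roughly $2,500 to $3,000, depending on local fragment analysis charges.

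If the boundaries are too broad, refine them by Fe-EDTA hydroxyl radical footprinting in glycerol-free buffer. If binding is too transient to protect, try 254 nm crosslinking, followed by proteinase K and mapping of reverse transcription stops with the same primers. Tethered Fe-BABE is better for establishing domain orientation later, but making and validating cysteine variants would consume much of your four months.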